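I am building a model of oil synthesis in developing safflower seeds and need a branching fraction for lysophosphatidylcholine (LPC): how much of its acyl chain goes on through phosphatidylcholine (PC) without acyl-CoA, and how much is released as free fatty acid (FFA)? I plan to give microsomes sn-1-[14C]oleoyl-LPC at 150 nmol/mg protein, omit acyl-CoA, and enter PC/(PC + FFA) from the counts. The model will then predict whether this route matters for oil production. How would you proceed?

Change the dose before you fit anything. Near the endogenous LPC level these membranes make mainly PC, but a large excess can give mainly FFA, which could lead your model to dismiss a real route. The high-dose effect has little evidence behind it and no known threshold, so the plan includes a check.

1. Quantify LPC in your preparation and add an equal amount of labelled LPC. For this tissue, 4 nmol per 360 µg of protein is a suitable start. Your proposed dose is over ten times that.

2. Incubate at 30 °C in 0.1 M phosphate, pH 7.2, for up to 16 minutes. Use only samples in which substrate remains.

3. At the same protein, run ten times the pool, your 150 nmol/mg and a heated-membrane blank.

4. Separate diacylglycerol (DAG), which can account for around a quarter of the product label. Take the TLC plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, and take it to the top in heptane/diethyl ether/acetic acid (70:30:1).

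5. Check with phospholipase A2 that the PC has substantial sn-2 label. PC made with leftover acyl-CoA is labelled mostly at sn-1 and belongs to another branch of your model.

6. From blank-corrected counts, calculate both PC/(PC + DAG + FFA) and (PC + DAG)/(PC + DAG + FFA). The DAG probably arises from new PC, but that origin is inferred.

7. For absolute rates, allow for roughly twofold dilution of the label at the matched dose. The corrected rates are estimates, because native and added LPC may not mix fully, and LPC species differ in reactivity.

If the fractions vary with dose, enter those obtained near the endogenous pool and report the variation. Run the model with and without DAG in the branch, and rely on the predictions that hold both ways.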